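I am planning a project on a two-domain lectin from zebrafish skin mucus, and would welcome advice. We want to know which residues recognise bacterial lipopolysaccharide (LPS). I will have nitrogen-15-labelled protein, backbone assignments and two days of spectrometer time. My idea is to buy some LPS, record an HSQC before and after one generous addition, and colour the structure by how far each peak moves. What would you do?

A peak moves when binding changes the surroundings of its nucleus, but it can fade away if the protein joins a large, slowly tumbling particle. You therefore need an LPS that binds detectably and a dose that leaves peaks visible.

Start with smooth LPS, which has the O-antigen, and replace the single addition with a series. Rough LPS can appear inert even in detergent. One laboratory-purified smooth serotype, O157:H7, gives small, mappable shifts in soluble E. coli LPS transport proteins at 0.8 mg/mL. That is not established for lectins or purchased stocks. Indeed, commercial smooth LPS erases signals across a domain of sugar-binding galectin-3 at roughly 0.2 mg/mL, probably through micelle binding, so watch for the same in your protein.

1. Obtain purified smooth LPS. If your lectin tolerates it, work in 50 mM sodium phosphate and 150 mM NaCl at pH 8 and 25 °C.
2. Record the protein alone, and reserve a second sample for matching buffer additions.
3. Add about 0.1 mg/mL. Before every further dose, divide each peak's intensity by its protein-only value and plot the ratios along the sequence.
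4. While they stay steady, work up to 0.8 mg/mL. Expect no plateau, and fit no Kd to total LPS.
5. Colour shifts beyond two standard deviations, perhaps only 0.02 ppm, and seek patches. If the lectin has a partner, examine that complex too.

Should you favour rough LPS, run both forms in identical detergent-free buffer, and keep it if it gives clustered, dose-dependent shifts without fading. This will not explain any difference. Dispersal and chemistry are both possible causes, and smooth LPS remains aggregated, with no assurance of extra monomer.

If nothing responds, turn to another binding assay. If a patch shifts, report it without presuming lipid A contact. If one domain fades, smaller doses may never reveal shifts, so report it as the binding domain.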